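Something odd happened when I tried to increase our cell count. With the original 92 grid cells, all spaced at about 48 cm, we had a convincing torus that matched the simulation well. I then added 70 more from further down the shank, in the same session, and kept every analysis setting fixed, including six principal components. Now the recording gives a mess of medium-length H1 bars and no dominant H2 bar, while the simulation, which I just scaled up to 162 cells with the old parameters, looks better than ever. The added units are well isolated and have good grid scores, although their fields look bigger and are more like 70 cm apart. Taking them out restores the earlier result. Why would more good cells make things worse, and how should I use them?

You have almost certainly added a second grid module. The ratio of 70 to 48 cm is about 1.46, a typical step between neighbouring modules, and spacing increases ventrally. Each module has its own torus, so the pooled activity lies in the product of two tori, which ideally has four H1 and six H2 bars. Six components can't represent that faithfully, and one arena samples only part of it, hence the mess. Your simulation improved because it is still one module, now with more cells.

I'd use the new cells as a second dataset:

1. Plot spacing against orientation for all 162 cells, or cluster their spatial autocorrelograms. Two clusters would confirm the explanation. Assign cells by cluster rather than depth, since modules overlap anatomically, and leave out ambiguous units.
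2. Run each module separately with your existing settings and its own PCA. Look for two long H1 bars and one long H2 bar, judged against circularly shifted spike trains.
3. Simulate each module separately, matching its cell count, spacing, orientation, field size and rates on the real trajectory. Pooling these two simulations should also give a degraded barcode, which makes a useful control.

If the 70 cells alone give a weak torus, the likeliest reason is too few cells. Draw 70 of the original 92 several times and see whether that torus survives. If it does, check coverage, since a larger grid repeats fewer times in the arena, and look for conjunctive head direction cells, which can obscure the torus and are worth excluding. Should it still be marginal, report the original module as your main result and try a longer session or larger arena next time.

I wouldn't try to rescue the pooled analysis by adding components, as you would need about twelve and far more points. To study the modules together, decode the toroidal coordinates from each and compare how they move over time.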